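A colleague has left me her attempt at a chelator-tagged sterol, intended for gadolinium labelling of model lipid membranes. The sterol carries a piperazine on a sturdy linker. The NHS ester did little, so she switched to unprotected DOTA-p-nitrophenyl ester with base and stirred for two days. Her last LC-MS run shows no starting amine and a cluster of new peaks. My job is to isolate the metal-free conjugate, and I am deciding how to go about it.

I could simply collect the peak with the right mass, but its neighbours may be the same conjugate wearing one to three extra p-nitrophenyl groups, presumably esterified to the chelator's spare acids. Those come off with heat. Cutting them away would cost me their entire share of the material.

So I will first search her data at the neutral amine mass plus 386.18, then at three further steps of 121.02. The heavier species should be retained longer on C18. If none appears, I can purify directly.

If they are there, I will warm an aliquot to make sure the sterol survives, then stir the whole reaction at 70 °C for 3 hours. Evaporation and acid must wait, since losing the base should slow cleavage. A cooled sample ought to show the heavier peaks gone and the product enlarged. Otherwise I will keep heating and sample hourly, stopping at any decomposition.

Only then will I strip the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA. The gain is not well established, so I will keep both traces to judge it.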